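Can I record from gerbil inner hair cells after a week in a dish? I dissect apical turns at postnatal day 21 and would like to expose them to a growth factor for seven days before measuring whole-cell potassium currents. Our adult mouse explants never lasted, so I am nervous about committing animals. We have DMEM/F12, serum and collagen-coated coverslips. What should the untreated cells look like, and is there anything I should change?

Go ahead, but lower free calcium to about 40 µM if you want to retain mature currents. Apical gerbil cells of this age stay recordable for at least eight days, but they regress in ordinary medium. Millimolar calcium closes most resting transducer channels, removing a depolarising current that maintains maturity.

In plain DMEM/F12, expect the fast BK current to vanish by about day 5. Your controls would then show a large, slow delayed rectifier on depolarisation and the immature inward rectifier I_K1 on hyperpolarisation, reaching about 100 pA by day 8.

Culture at 37 °C in 100–150 µl DMEM/F12 with 10 mM HEPES, 2% or 7% serum and ampicillin. Add roughly 2.2 mM HEDTA and check the free calcium. Measure BK near −25 mV, 0.7–1 ms after stepping from −84 mV, and look for I_K1 with hyperpolarising steps from −64 mV.

Preservation may be partial, and these timings rest on few cells. Record both fresh tissue and seven-day untreated controls to separate the growth factor's effect from that of culture.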